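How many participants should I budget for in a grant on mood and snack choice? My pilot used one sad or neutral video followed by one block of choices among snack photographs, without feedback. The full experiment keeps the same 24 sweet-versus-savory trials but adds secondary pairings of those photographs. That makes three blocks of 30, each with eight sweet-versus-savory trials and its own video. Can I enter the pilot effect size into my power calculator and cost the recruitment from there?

Change the schedule before you cost it. Your pilot estimates the effect after a first induction. Later videos may make people report just as much sadness while influencing their choices far less, so your design could lose a third to a half of that effect.

The fraction remaining is R = Σ w_b × λ^(b−1), where w_b is block b's share of the key trials and λ is retention per block. Multiply the calculator's sample size by roughly 1/R². With equal thirds, assuming λ = 0.7 gives a multiplier of 1.9, and λ = 0.45 gives 3.3.

You can avoid that expense by putting all 24 sweet-versus-savory trials in block one, with only necessary fillers. Then R = 1, and you can budget from the pilot, allowing for its uncertainty. Preregister that block's group contrast, and expect the later pairings to understate mood effects.

Evidence on the rate of decline is thin. If you need the original layout, pilot all three blocks and plot the choice difference in each before committing to a budget.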